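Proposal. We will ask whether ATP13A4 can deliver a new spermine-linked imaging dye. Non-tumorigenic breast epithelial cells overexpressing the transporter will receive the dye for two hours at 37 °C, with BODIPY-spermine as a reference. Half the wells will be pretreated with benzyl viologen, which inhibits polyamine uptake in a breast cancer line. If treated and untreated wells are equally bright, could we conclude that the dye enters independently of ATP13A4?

Review. This inference rests on a negative result with a blocker validated elsewhere. Resistance excludes a route only if the blocker closes that route in the cells being tested. Where entry involves a series of events, the one that a drug interrupts may be essential in some cells and dispensable in others.

In your overexpressers, even ordinary labeled polyamines escape benzyl viologen, despite its effect on native uptake in the cancer line. A cell-specific target upstream of the pump is a possible explanation. Equal brightness is therefore expected even if ATP13A4 carries all of your dye, and you could end up dismissing a successful design.

Please rewrite the aim around methylglyoxal bis(guanylhydrazone), or MGBG, which competes with polyamines for uptake and works in this background. Specify a 30-minute pretreatment at 10 µM and a viability check. Your reference wells, with 1 µM BODIPY-spermine, should dim, confirming inhibition on the day. Because MGBG is not specific to ATP13A4, also include parental and catalytically dead D486N cells. The new dye's behavior remains to be seen, but if it uses ATP13A4, wild-type cells should accumulate more than the mutant, and MGBG should shrink that excess.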